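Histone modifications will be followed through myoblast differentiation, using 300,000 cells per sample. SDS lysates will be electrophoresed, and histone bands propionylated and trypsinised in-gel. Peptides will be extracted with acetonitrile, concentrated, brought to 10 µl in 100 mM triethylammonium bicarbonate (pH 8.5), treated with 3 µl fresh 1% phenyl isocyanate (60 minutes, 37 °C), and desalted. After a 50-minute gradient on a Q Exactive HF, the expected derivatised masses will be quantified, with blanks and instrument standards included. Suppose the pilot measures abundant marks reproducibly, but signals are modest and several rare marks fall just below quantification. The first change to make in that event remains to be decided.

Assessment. Modest signal could reflect limited material, poor recovery, insufficient instrument time or incomplete conversion to the masses being quantified. Material is an unlikely first limit, since 300,000 cells contain roughly two micrograms of histone, ample for this instrument even after appreciable losses. Scaling up would also carry any chemical inefficiency along with it.

A longer gradient could relieve interference around particular rare peptides, but broader peaks would not remedy generally weak signals, and the standards will expose poor instrument performance. Losses during extraction and desalting are possible, although derivatisation improves retention of the short, hydrophilic peptides most easily lost.

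The capping reaction deserves closer attention. Three microlitres of 1% phenyl isocyanate supplies about 0.3 micromoles, nominally a large excess over peptide. That excess will not persist for an hour in mostly aqueous solution at pH 8.5 and 37 °C. The reagent hydrolyses rapidly to aniline, which consumes more isocyanate to form diphenylurea. Any ammonium carried over from digestion would compete as well. Fresh preparation secures only the starting dose, and extending the incubation achieves little once it is spent.

Peptides left with free amino termini would have different masses and retention times, making them invisible to an analysis restricted to fully derivatised products. A consistent partial yield could therefore give reproducible abundant marks while pushing rare ones below quantification, with blanks and instrument standards looking normal. Because those marks are only just missed, even a twofold recovery could be sufficient.

The first change will therefore be to strengthen the capping step, using a second fresh addition of more concentrated phenyl isocyanate. Incomplete conversion is a plausible risk rather than an established fault, so one check will precede it: the existing pilot files will be searched for uncapped forms of several abundant peptides, allowing for their poorer retention. If these are negligible, the change will be dropped in favour of loading more material. Confidence is moderate in the diagnosis and high in this order of work.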